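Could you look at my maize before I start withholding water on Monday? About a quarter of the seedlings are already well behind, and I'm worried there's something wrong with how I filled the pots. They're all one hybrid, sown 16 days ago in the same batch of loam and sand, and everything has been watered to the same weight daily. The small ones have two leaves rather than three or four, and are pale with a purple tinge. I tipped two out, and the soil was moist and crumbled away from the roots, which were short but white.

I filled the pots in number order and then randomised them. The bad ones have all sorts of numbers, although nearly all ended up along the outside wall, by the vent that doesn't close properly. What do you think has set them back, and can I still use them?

Cold from that vent is much the likeliest cause. The small plants share a position but have scattered pot numbers, which largely clears your filling, and crumbly soil with white roots argues against compaction, waterlogging or rot. Maize slows sharply below about 15°C and turns pale and purple, partly because cold roots take up phosphorus poorly.

They should recover, but I wouldn't include them on Monday. Smaller plants dry their pots more slowly, and chilling can alter their later response to drought. Here is what I would do:

1. Seal the vent today and move the pots away from the wall, raising them off any cold surface.
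2. Leave a logger or min/max thermometer in a pot by the wall and another in the middle overnight, ideally taking a dawn reading before the repair. A gap of several degrees would support the diagnosis.
3. Look at the few small plants that were elsewhere. They may just have emerged late or been sown deeper.
4. Count the healthy plants. If you have about six or more per treatment and harvest, go ahead with those, reassigning treatments within blocks matched for size and distance from the wall.
5. If that leaves too few, run the small ones as a separate later block, with their own watered controls, once they reach the same leaf stage. For gene expression or hormone work, resow instead. Sowing spares now is cheap insurance either way.

At around 25°C by day and 18 to 20°C at night, new growth should come through green within a week, although older leaves may stay purple. If it doesn't, give a complete liquid feed containing phosphorus and check the mix's pH.

Before you start, also check the normal-looking plants nearest the vent. A cool draught changes how quickly pots dry, so keep weighing daily and compare plants at the same soil water content as well as on the same day.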